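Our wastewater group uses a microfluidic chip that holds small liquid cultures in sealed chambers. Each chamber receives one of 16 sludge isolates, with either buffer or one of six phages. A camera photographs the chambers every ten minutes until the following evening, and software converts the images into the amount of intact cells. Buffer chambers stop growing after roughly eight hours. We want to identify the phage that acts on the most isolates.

Begin with what the camera sees. A cell contributes to the signal B(t) until it bursts, even if it is already infected. Define

Q(T) = ∫₀ᵀ B_phage(t) dt / ∫₀ᵀ B_buffer(t) dt,

using the same isolate above and below, with time counted from infection. If the signals match up to T, then Q(T) equals 1, whatever happens next.

Now imagine a buffer signal climbing steadily from almost nothing to one unit at eight hours and holding there. Its area at 24 hours is 4 + 16 = 20. Let an infected chamber follow it until hour 12, then decline linearly to zero at hour 16. Its area is 4 + 4 + 2 = 10. The customary endpoint, the control's plateau, gives Q(8) = 1 and misses complete lysis, whereas Q(24) = 0.5.

Hence you should fix T at 24 hours throughout and choose the phage with the most isolates below 0.8, verifying that buffer replicates stay clear of that line. State speed on its own, as the smallest T with Q(T) < 0.8.

Real examples of such late collapse are few, so review the images wherever Q(8) and Q(24) disagree. Slow isolates may need longer imaging.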